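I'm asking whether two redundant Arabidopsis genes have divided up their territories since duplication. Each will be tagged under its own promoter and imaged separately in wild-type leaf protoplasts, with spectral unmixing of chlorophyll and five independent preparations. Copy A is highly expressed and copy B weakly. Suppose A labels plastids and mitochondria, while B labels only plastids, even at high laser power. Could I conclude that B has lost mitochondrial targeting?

**Top answer:** Chlorophyll bleed-through would be the usual objection, but your unmixing addresses that. Notice instead that the scarce copy is always observed in cells still making the abundant one. An abundant partner can leave a scarce protein undetectable in one of its destinations, and brighter illumination doesn't necessarily help. There is only one pair's worth of evidence for this, and no established explanation.

Imaging the fusions separately leaves endogenous A in every cell. B could therefore retain mitochondrial targeting, and you would be reporting an evolutionary loss that never happened.

Before claiming a loss, image native-promoter B in a verified A knockout next to wild type, at matched settings chosen for faint mitochondria. Also try B under UBIQUITIN10 in wild type. Mitochondrial labelling in both tests would argue against loss, although it wouldn't tell you how much B normally resides there. If neither reveals any, while tagged A labels mitochondria clearly, report B as undetected there under all three conditions.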